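When a blocker disturbs a second process that feeds the same measurement, its advertised target gets the credit or blame for both.

In neuronal dendrites, blocking N-type calcium channels also weakens the potassium current that they trigger. The voltage spike broadens, other channels admit more calcium, and the total rises. Recording the local voltage exposes what the calcium signal alone conceals.

In autophagy assays, a drug stops the breakdown of fluorescent recycling vesicles so that they can be counted. Long treatment alters counts even in mutants that cannot make these vesicles, possibly through side effects. The mutant shows when exposure has gone too far.

**Exercise**

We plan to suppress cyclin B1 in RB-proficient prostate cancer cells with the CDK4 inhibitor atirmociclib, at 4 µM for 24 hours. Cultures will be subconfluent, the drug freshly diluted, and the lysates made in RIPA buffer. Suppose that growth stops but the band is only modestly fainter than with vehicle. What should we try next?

**Solution**

Raising the dose assumes that the remaining signal reflects too little inhibition, when it could reflect a second action that opposes the first. As with the broadened spike, something else may have changed, namely where cells stop. G1 cells contain little cyclin B1 and G2/M cells contain much, so we could wrongly decide that CDK4 hardly controls it.

Try less drug. Atirmociclib can suppress E2F-regulated proteins better at middle doses than at 4 µM, probably because its selectivity over CDK1 and CDK2, a few hundredfold, runs out. Check its full CDK profile and run replicate twofold dilutions downward. Measure DNA content, the counterpart of the voltage recording, and include RB-deficient cells as the counterpart of the mutant. If this explanation holds, the band should fade as the G2/M fraction falls. Work where RB phosphorylation is reduced, cells accumulate in G1 and the deficient line is largely unaffected.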